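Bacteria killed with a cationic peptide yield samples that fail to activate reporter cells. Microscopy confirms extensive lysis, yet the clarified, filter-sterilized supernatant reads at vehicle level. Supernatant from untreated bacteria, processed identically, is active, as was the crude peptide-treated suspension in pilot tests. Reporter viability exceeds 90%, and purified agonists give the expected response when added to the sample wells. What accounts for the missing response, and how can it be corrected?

Most likely, the agonists were removed during clarification and filtration. Cationic peptides bind LPS, lipoteichoic acid and nucleic acids, and may hold them in debris and aggregates that pellet or catch on filters. Untreated bacteria shed material that passes through, so that control doesn't rule out losses. The active crude suspension and normal spike response argue against neutralization or reporter inhibition.

Assay the whole suspension, matched by starting bacterial number, alongside a peptide-only control. Check sterility by plating with residual peptide neutralized, and control survivors with gentamicin in every arm if the strain is susceptible.

To confirm, compare crude material, unfiltered supernatant, filtrate and pellet resuspended to the original volume. I'd expect most activity in the pellet.

If you need a filtrate, try releasing the agonists with high salt or heparin before spinning, then use a low-binding filter, with matched reagent controls. Remaining aggregates can still be caught by size, so report that the filtrate may underestimate total activity.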